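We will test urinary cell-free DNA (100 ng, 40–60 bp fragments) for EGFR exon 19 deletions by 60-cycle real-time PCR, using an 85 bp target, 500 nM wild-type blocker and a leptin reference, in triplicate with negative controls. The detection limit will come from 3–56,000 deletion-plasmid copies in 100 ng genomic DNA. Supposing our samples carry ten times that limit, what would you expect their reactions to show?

The deciding comparison is between the length of your DNA and the length of your amplicon. Exponential amplification needs a template that spans both primer sites, and a 40–60 bp fragment cannot span an 85 bp target. If 85 bp is the wild-type length, the common 15 bp deletion shortens it to 70 bp, and even a 24 bp deletion leaves 61 bp. A primer may bind a fragment and extend to its end, but the product will lack the site for the other primer.

Your detection limit won't reveal this, because the plasmid and genomic DNA are long enough for essentially every copy to be amplifiable. For samples at ten times that limit to be detected reliably, about a tenth of their mutant copies would have to span the amplicon. With the stated sizes, essentially none will. A small tail of longer fragments, or overlapping pieces extending on one another, might give an occasional late signal, but sixty cycles won't make that dependable.

The leptin reference could also mislead you. If its amplicon is similarly long, it will fail or come up very late. If it is shorter, or amplifies from a little long DNA shed by urinary tract cells, it could pass and make a false EGFR negative look valid.

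I would expect the mutation-positive urine samples to show no deletion signal, or only sporadic late wells, while the plasmid standards perform well and the negative controls stay clean. Those results would say nothing about mutation status. Redesign for an amplicon of about 40 bp or less, with a reference of matching length, or use single-stranded adapter ligation followed by targeted sequencing. Then determine the detection limit again with mutant and wild-type DNA of 40–60 bp, since even a short amplicon will fit within only some of the fragments.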